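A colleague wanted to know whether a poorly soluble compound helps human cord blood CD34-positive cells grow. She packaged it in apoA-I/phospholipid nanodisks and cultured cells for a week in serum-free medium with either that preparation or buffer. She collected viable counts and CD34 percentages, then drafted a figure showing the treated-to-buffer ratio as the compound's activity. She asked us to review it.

That ratio would assign to the compound anything the disks did themselves. In sorted mouse LSK cultures with serum and stem cell factor, cargo-free disks can increase total and absolute LSK numbers without detectable β-catenin stabilization. A silent pathway assay thus offers no assurance. Neither does HDL's reputation for suppressing progenitors, which derives mainly from mutant or fat-fed mice and LDL-stimulated cultures.

The mouse evidence is slim, and human cells without serum could respond in either direction. She should find out by splitting each donor's cells among buffer, empty disks and compound-loaded disks, with an empty-disk dose series lasting the whole week. Lipid composition, lipid and apoA-I doses, detergent carryover and feeding should match between the disk groups being compared.

She should then report viable totals and absolute CD34-positive numbers, obtained by multiplying each total by its positive fraction. For both, empty divided by buffer describes the packaging, while loaded divided by empty describes the compound's added activity. The revised figure should show both ratios, with comparisons paired by donor.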